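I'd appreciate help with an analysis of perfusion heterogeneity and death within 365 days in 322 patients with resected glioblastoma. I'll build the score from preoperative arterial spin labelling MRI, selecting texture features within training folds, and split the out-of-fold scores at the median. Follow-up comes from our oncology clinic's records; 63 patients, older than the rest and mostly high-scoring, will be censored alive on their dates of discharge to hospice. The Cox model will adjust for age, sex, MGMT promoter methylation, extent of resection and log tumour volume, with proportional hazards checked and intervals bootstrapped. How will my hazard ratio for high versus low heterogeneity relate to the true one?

Let's compare a patient we censor with one who remains under observation that day. The Cox model assumes that, given the same score group and covariates, they have the same outlook. But discharge to hospice with glioblastoma usually means death within weeks to a few months. We are removing people just before their events and letting healthier patients stand in for them.

Does adjusting for age rescue us? It would if these patients left simply because they were older. However, a 75-year-old entering hospice has a much worse outlook than a 75-year-old still attending clinic, and none of our baseline covariates captures that decline. Bootstrapping and checking proportional hazards won't recover the missing deaths either.

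Might the error cancel in the ratio? It roughly would if both groups lost the same fraction of their deaths, but these 63 patients, a fifth of the cohort, are mostly high-scoring. As a rough illustration, suppose the groups of 161 truly have 95 and 65 deaths, and we miss 45 and 12. The ratio of deaths falls from about 1.5 to 50 over 53, or about 0.9. We lose little follow-up time with those deaths, so the hazard ratio shifts similarly.

Your hazard ratio will therefore very likely be too low. A real excess hazard will be pulled towards 1 and could vanish or reverse. We should obtain death dates from hospices or a death registry and refit, censoring survivors at day 365. Failing that, we can use death or hospice discharge as an explicitly composite endpoint, with sensitivity analyses placing deaths at, say, 30, 60 and 90 days after discharge.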